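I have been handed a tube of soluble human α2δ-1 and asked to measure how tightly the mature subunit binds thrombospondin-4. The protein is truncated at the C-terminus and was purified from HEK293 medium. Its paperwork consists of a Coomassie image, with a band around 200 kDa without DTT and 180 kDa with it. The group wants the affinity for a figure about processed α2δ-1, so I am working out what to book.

A construct like this can run about 20 kDa lower after reduction while most of it is still one chain. So I cannot call it mature from this image, and my affinity could end up attributed to the wrong form.

Before titrating, I need to know whether δ actually leaves. I will blot reduced and unreduced aliquots with a δ antibody, keeping the low-mass region. Strong signal remaining in the reduced main band, with little free δ, would indicate mostly uncleaved material.

I will also book the MALDI-TOF and compare desalted aliquots with and without DTT. Cleavage predicts a loss of about 11 kDa plus glycans, while a single chain predicts almost none. Sequence mass is no reference for a glycoprotein. If the tests disagree, I will repeat the reduction with denaturant.

Successful binding would not settle this, because uncleaved preparations also bind thrombospondin-4. I can run the assay either way, but I will probably have to label the figure "predominantly uncleaved soluble α2δ-1" and avoid extrapolating to the mature subunit's channel regulation.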